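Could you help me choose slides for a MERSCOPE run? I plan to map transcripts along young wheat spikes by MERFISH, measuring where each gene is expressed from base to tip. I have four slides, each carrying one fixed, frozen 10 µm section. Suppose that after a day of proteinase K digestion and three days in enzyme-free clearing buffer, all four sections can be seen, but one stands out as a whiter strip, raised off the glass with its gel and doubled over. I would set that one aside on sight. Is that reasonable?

Yes, set it aside. Judging wheat by eye goes wrong when the only complaint is that the tissue can still be seen. Fixed, frozen 10 µm sections of young inflorescences stay visible through days of clearing and give good MERFISH data anyway. Your whiter section, however, has lifted and folded along with its gel. The instrument images a thin layer next to the glass, so the raised tissue lies outside the imaging plane. The fold also moves one part of the spike over another, distorting the very positions you want to measure. Further clearing would correct neither problem.

Here is how I would proceed.

1. Exclude the folded section, and record lifting and folding as the reason, so that a later reader does not mistake it for a clearing failure.
2. Examine the other three under a light microscope. Check that each gel is attached and each section lies flat, with its spikelets in their original arrangement. Keep those that do, including any whose outline is plain to see.
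3. Leave their clearing schedule as it is. One day with proteinase K at 47 °C, followed by one to four days without enzyme at 37 °C, is a workable routine, and your three days fall within it.
4. On the day of the run, look at autofluorescence in the DAPI channel. Photobleach for another 3 hours only if it remains high.
5. Stain with DAPI and PolyT, and confirm that the nuclei have taken up the stain.
6. Image the flat sections, then choose among them using the transcript data, because capture varies even between replicates.

If losing this section leaves part of the spike unrepresented, cut a replacement for the next batch. For this batch, drop the folded slide and run the ones that lie flat.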